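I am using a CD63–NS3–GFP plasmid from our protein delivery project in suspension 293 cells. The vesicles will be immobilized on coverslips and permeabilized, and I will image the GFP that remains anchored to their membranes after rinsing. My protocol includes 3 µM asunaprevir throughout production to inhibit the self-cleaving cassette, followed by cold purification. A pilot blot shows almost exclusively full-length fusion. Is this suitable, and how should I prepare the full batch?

Yes, keep your protocol. Asunaprevir causes trouble when the product must contain free cargo, because protein loaded under inhibition stays tethered and later warming does not release it. For that purpose, you would produce without the drug. Your measurement, however, is of GFP still anchored after permeabilization and rinsing. Intact fusion is the product you need, and cleaved GFP would wash away.

1. Transfect as before and grow the cells in serum-free medium at 37°C, with 3 µM asunaprevir present from the start.
2. Set up a small culture expressing GFP without an anchor to measure passive loading and nonspecific retention. Collect some vesicles from untransfected cells as an imaging blank.
3. Collect the medium at 48 hours. Perform differential centrifugation, iodixanol flotation and a PBS wash, keeping everything at 4°C.
4. Count the particles. Use them fresh or freeze single-use portions at −80°C.
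5. Blot the cells and vesicles with anti-GFP. Look for a dominant fusion band roughly 60 kDa above free GFP, allowing for glycosylation. Calculate the tethered fraction as fusion/(fusion + free), and note fusion signal per particle so that you can compare batches.
6. Treat an aliquot with proteinase K, with and without detergent. The GFP-containing portion should be shielded in intact vesicles, although the fusion band may shift if exposed CD63 loops are clipped. Folded GFP is fairly resistant to proteases, so verify that your conditions digest it in the detergent tube.
7. Immobilize, permeabilize, rinse and image the samples and controls with identical settings. Use gentle permeabilization, since dissolving the membranes can remove anchored protein too.

Washing out the drug during purification should not cost you the tether, because little further cleavage is expected in isolated vesicles. That expectation comes from a different cargo, so confirm it by blotting one aliquot that has been held at your imaging temperature for the length of a session.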